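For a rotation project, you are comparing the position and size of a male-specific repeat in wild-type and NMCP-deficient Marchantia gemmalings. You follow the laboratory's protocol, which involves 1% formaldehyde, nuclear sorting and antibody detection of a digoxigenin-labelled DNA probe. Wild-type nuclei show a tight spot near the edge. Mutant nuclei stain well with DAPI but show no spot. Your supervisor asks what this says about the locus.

**1. Has the repeat been lost or become too dispersed to see?**

Neither conclusion follows. Formaldehyde can suppress FISH detection in the mutant alone, even for a high-copy target, so the wild-type slide is an insufficient control. Hybridize mutant chromosome spreads fixed in 3:1 ethanol and acetic acid. A signal there excludes target loss and points to preparation.

**2. Which change should you make first?**

Lower formaldehyde to 0.1% for both genotypes. This value has only qualitative support, so run 0.3% and 1% in parallel, with time and temperature unchanged. Select a single concentration at which a high, similar fraction of intact nuclei shows signal in each genotype. Hunting for rare bright spots on the old slides could exclude the most altered nuclei.

**3. What would make a diffuse, internal mutant signal believable?**

Wild type should remain compact and peripheral under the same light fixation. Since damage could be specific to the mutant, also compare nuclear size and shape before and after hybridization. Compare volumes and edge distances only between identically fixed samples, and state their detection rates.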